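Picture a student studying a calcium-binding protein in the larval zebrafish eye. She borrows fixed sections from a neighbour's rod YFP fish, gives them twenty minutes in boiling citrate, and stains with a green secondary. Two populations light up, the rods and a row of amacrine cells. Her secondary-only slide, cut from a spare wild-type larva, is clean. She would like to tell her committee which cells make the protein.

What can she tell them? The amacrine cells may be real, if her antibody is specific. About the rods she can say nothing yet.

You might expect boiling to have wiped out the reporter. It can do that to GFP, but YFP can come through brightly, and following up with lithium borohydride may not remove it either. All the green in those rods could be YFP. Her clean slide is no help, because that fish never had any.

So she should change colour. She stains the protein in far-red, leaves green to mark the rods, and cuts her secondary-only control from the YFP fish. If the rods show far-red signal that disappears without primary, she has her evidence. Staining non-transgenic siblings would also work.

I should add that labs disagree about how well these reporters survive, so check your own. Image an unstained section before and after treatment at your staining exposure, alongside a treated non-transgenic sibling. You get the green channel back only when the two treated sections match.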